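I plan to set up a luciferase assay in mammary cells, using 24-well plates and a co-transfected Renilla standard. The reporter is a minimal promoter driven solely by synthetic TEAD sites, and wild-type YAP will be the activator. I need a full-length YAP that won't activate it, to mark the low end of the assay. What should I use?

Uneven transfection is the usual concern, but your Renilla standard covers that.

The standard choice is S94A, which brings up the habit of mutations to disable more than their advertised target. A yeast replication mutant meant only to stop ATP splitting, for instance, can also weaken DNA binding. Such damage misleads when a response could run through either function and you assign it to one. S94A weakens YAP's association with SRF as well as TEAD, and abolishes IL6 and mammosphere responses that TEAD depletion increases. Those questions call for depleting TEAD in cells with wild-type YAP.

Your reporter, however, is built to respond through TEAD sites, and losing TEAD-driven transcription is just what this mutant reliably does. Use S94A in the same backbone and at the same DNA dose as wild type, with your usual empty-vector wells. Divide firefly by Renilla, and take the mutant as your negative control.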